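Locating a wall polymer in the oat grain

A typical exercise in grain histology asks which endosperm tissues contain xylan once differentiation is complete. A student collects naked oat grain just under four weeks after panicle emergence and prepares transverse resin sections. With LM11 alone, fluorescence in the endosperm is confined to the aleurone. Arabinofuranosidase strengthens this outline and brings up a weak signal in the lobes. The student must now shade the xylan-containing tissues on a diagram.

Neither preparation is a sufficient basis for the diagram. Masking differs between tissues, so improvement in one does not establish access in the next. The three or four layers under the oat aleurone respond very little to arabinose removal, but label strongly after alkali. Deacetylation is the probable explanation, although ferulate cleavage and wall loosening may contribute.

The diagram should therefore be drawn from alkali-treated material. Serial sections are swollen in 2 M urea for 30 minutes, rinsed, and divided among NaOH, arabinofuranosidase and buffer. A starting condition is 0.1 M NaOH for 30–60 minutes at room temperature, refined to the gentlest exposure that gives maximal labeling without damage. All sections are rinsed in PBS until neutral, blocked with 1% BSA for 30 minutes, and left in LM11 for an hour at room temperature and overnight at 4 °C.

Each tissue is then compared at a fixed exposure. Newly revealed signal should disappear with xylanase, and also when the antibody is preabsorbed with wheat arabinoxylan. The resulting map records location only, because brightness does not measure content.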